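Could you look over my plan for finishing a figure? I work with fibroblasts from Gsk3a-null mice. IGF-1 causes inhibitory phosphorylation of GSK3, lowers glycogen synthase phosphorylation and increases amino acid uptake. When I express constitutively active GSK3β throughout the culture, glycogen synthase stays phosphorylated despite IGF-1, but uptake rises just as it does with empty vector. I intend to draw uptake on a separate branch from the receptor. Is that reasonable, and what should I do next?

A rescue like yours can mislead when a treatment inhibits several related kinases and the construct replaces only one. The unrescued output may then belong to a relative that is still switched off. However, mammals have just two GSK3 genes, and your cells lack the one for GSK3α. You have restored the only family member that IGF-1 could have inhibited, so your reading is reasonable. Finish with the ordinary controls.

1. Confirm that the construct is active under the conditions of the uptake assay. Blot for phosphorylated and total glycogen synthase in parallel wells, using the same medium, IGF-1 dose and timing.
2. Compare empty vector and active GSK3β, each with and without IGF-1, in independent experiments. Measure uptake while it is still linear with time, and normalize to cell number or protein.
3. Calculate the IGF-1 response for each construct by dividing treated uptake by untreated uptake. Compare those responses directly and give a confidence interval, so that readers can see how large a partial contribution your data could have missed.
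4. Draw the fork. One arm runs through inhibition of GSK3β to glycogen synthase. The other leaves upstream of GSK3β and leads to amino acid uptake. Make that arrow dashed, since its intermediates are unknown.
5. If you want to locate the branch point, inhibit PI3K, AKT and mTORC1 in turn during IGF-1 treatment. Verify that each inhibitor worked and that the cells remain healthy, and include inhibitor-only wells to reveal changes in basal uptake.

Provided the controls hold, write that IGF-1 stimulates amino acid uptake in these fibroblasts without requiring GSK3 inhibition. Give the genotype in the legend and keep the claim to the cells you tested.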